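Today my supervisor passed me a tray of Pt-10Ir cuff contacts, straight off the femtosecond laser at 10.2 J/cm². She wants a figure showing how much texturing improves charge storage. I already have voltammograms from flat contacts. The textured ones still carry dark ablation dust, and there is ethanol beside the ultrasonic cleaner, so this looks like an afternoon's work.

On reflection, that cleaner could shrink the very improvement I am plotting. Within a minute, pillars can shed 5–10 µm fragments and still appear whole, with less capacitance and charge storage. CO₂ snow should leave them about as stable and spare more performance.

I will map a few pillars by SEM, spray at about 30° to the stage, and find them again, stopping once the dust clears. Then I will confirm stability by cycling alongside uncleaned contacts. My caption must acknowledge that snow, too, can dislodge bits up to 2–4 µm.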